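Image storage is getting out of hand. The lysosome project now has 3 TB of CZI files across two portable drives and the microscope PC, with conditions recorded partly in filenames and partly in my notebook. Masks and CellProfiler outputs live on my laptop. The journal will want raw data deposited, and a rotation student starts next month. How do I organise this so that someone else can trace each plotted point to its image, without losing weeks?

Build one spreadsheet with a row per image, and make everything else refer to it. Leave the existing filenames alone, since renaming breaks links to your analysis and notebook. This should take about three working days, plus copying time.

First, copy everything, including the laptop outputs, to backed-up institutional storage. Use rclone or similar to verify checksums and identify duplicates, and delete nothing until a second copy is confirmed. Give each experiment a dated folder with raw, masks and results subfolders, and make raw read-only. If server space is slow to arrive, two 8 TB drives kept in different places will do meanwhile.

Next, script a file listing to start the spreadsheet. Include a unique image ID, path, scene number for multiposition CZIs, date, cell line, treatment, biological replicate, channels, notebook page and any exclusion reason. Bio-Formats can extract the acquisition settings. Fill in conditions for the paper's experiments first, and give the rest just a line per experiment.

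Your CellProfiler Image tables normally already contain filenames, so you can join them to the spreadsheet without rerunning anything. Keep a run ID with ImageNumber and ObjectNumber, because numbering restarts between runs, and match on folder too, as filenames often repeat. Save each pipeline beside its outputs. Each figure panel then gets a CSV listing every plotted value and its source image IDs. For future runs, LoadData will carry those IDs through automatically.

For deposition, I'd use the BioImage Archive, which is free and accepts CZIs, and your spreadsheet supplies most of its file list. Contact them early about the volume. Zenodo suits the code and tables, while OMERO is worthwhile if your institute already runs it.

Finally, write a one-page README and ask the student to trace five plotted points back to their images in their first week. Wherever they get stuck is what needs fixing.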